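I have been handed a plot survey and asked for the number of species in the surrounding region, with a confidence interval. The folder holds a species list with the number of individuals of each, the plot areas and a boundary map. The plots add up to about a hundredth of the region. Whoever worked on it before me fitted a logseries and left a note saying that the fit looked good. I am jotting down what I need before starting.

The total is easy. With s species and n individuals in area a, I solve s = α ln(1 + n/α), set ω = aα/n, and get S = α ln(1 + A/ω) for regional area A.

The interval needs more thought. I could reach for Fisher's species-count variance, but it settles near α ln 2. I would get practically the same precision whether the crew had covered 1% or half of the region, which cannot be right. At 1%, I should expect the real standard error to be three to five times that figure.

So I need the unseen number, U = S − s, along with x = a/(a + ω) and X = A/(A + ω). My variance is approximately U + (U/α − X + x)² × α/(s/α − x), and I will quote S plus or minus 1.96 times its square root.

I will retest the fit and check coverage on simulated samples. I must also say that the interval excludes clumping and model error, and that field evidence stops at doubling the area.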